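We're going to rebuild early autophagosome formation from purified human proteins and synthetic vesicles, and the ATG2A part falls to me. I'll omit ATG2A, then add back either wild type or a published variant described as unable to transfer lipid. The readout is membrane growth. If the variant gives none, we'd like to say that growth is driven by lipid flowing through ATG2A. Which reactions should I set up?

The add-back only isolates lipid flow if the variant still holds vesicles together. I expect it to have a tethering defect too, but that expectation comes from bench experience, so I need the size of any defect in my own preparation.

Before the full reconstitution, I'll mix 25 µg/mL each of donor and acceptor liposomes with wild type, variant or buffer, using a few protein concentrations around 250 nM. Liposome-free wells will expose aggregation. For 90 minutes at room temperature, I'll follow tethering at 405 nm and NBD fluorescence at 485/535 nm in each well. Then I'll add 0.5% DDM and read maximum fluorescence 50 minutes later. Transfer is (F − initial F) / maximum F.

If both readouts drop, I'll examine protein quality and try both proteins again with 100 nM WIPI4 or His-tagged LC3B, watching for any recovery of tethering. A variant that still tethers weakly means writing that either lost activity could explain absent growth. If it tethers like wild type and lacks transfer, I'll take it into the reconstitution as our test of lipid flow.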